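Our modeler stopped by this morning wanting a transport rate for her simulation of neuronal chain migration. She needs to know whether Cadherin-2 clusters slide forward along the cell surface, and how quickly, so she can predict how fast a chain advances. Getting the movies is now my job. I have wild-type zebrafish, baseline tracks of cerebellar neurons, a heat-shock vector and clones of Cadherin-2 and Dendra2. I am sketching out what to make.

Movies of an overexpressed cadherin show cells responding to whatever that extra protein can bind. Its ectodomain grips neighbors, and its tail recruits catenins. The whole molecule can freeze migration, and keeping the tail without adhesion mimics a dominant negative. I could hand her a rate from neurons I had stalled myself, and every prediction would inherit it.

So I need two cuts. EC2–EC4 comes out, leaving EC1 joined to EC5 behind the signal peptide and prodomain. Dendra2 takes the tail's place, just past the membrane anchor and its charged residues. That should ride along with native cadherin.

Blaming the tail is an inference, and the supporting data are sparse. I'll first see whether my brightest neurons leave, join chains and hold normal speed and course, with dominant-negative embryos for contrast. I'll test association with tagged full-length protein by imaging and co-immunoprecipitation.

Then I'll photoconvert a small patch, confirmed as surface signal by a counterstain, and follow it for a full step, about 45–60 minutes. She gets displacement relative to the cell divided by elapsed time, labeled as a reporter estimate.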